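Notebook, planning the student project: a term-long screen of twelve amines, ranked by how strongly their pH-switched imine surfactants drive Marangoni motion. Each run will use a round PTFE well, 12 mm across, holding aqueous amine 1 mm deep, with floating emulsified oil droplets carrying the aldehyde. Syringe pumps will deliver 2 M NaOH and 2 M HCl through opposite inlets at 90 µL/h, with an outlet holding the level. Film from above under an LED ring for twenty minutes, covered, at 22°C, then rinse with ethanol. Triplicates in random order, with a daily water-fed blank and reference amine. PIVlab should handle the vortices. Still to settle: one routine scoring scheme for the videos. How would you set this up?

Consider what a droplet sits in as the run proceeds. The well holds about 113 µL, and each pump adds 30 µL in twenty minutes. Assuming good mixing, roughly 40% of the amine washes out while NaCl climbs towards 0.4 M. Salt changes surfactant packing and emulsion stability, and dilution shifts the imine equilibrium, probably differently for each amine. A whole-video average could therefore rank tolerance of these changes as much as driving strength.

The droplet also rides on whatever moves beneath it. Pumping alone gives a mean flow of only a few micrometres per second, which the water blank covers. However, 2 M NaOH is about 8% denser than water and 2 M HCl about 3% denser. Both will sink and spread along the floor, driving a return flow above. Even at this depth, my rough estimate is tenths of a millimetre per second or more. Neutralisation adds about 3 mW of heat, which can drive thermal surface flow. PIVlab could thus find convincing vortices without any imine, and neither the water blank nor the reference amine would reveal their origin.

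Evaporation matters little in a covered well over twenty minutes. Ethanol would disturb surface tension, but should leave PTFE readily on drying, and the daily reference should expose persistent carryover.

I would make two changes. First, replace the water blank with runs using the real acid and base feeds and aldehyde-free droplets, for each amine, since amines differ in buffering and surface activity. Second, score mean PIV speed minus that matched blank, with inlets and walls masked, in one early window fixed from reference runs. Minutes two to five are a sensible starting point, with roughly 12% of the amine lost by the end. I am fairly confident that background flow will occur, but unsure whether it will rival your signal. Leave amines that do not clearly exceed their blank unranked.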